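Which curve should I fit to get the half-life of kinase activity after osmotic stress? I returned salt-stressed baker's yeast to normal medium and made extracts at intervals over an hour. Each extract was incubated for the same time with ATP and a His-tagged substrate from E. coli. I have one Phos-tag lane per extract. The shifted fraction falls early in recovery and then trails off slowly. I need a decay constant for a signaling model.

People usually fit an exponential straight to the shifted fractions, but that treats every shifted molecule as a product of the extract. Your substrate may have been phosphorylated in E. coli, which can happen without a kinase domain. A curve forced toward zero would then give too long a half-life, while a fitted plateau could be mistaken for lasting activity.

This background is not well characterized, so test your stock. Compare untreated and phosphatase-treated samples on Phos-tag and ordinary gels. If a slow band appears only with Phos-tag and responds to phosphatase, treat the whole batch with untagged alkaline phosphatase, assuming no priming phosphate is required. Repurify over Ni-NTA, dialyze into kinase buffer containing neither phosphate nor EDTA, and check what remains.

Now reassay every extract, including an unstressed one, with a matching reaction stopped at mixing. With f = slow/(slow + fast), calculate A = f(end) − f(zero), using an incubation short enough that product accumulates linearly. Fit A(t) = A(unstressed) + C × exp(−kt), where t is recovery time. The half-life, ln(2)/k, describes the extract's balance of kinases and phosphatases.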